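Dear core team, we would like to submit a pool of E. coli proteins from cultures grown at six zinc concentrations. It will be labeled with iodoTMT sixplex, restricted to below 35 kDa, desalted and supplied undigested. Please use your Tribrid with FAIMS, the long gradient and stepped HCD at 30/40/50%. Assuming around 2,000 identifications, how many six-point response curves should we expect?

Thank you for the details. Your request relies on a single scan to answer two questions, what each species is and how much of it each culture contains. A compromise like that works only if the conditions for the two answers overlap. When they lie far apart, one answer keeps arriving while the other is often lost.

They overlap for peptides, but whole proteoforms must be hit much harder to yield reporter ions than to yield a sequence. Typically about 40% of bacterial identifications contain cysteine, so you would have around 800 tagged proteoforms. With the requested method, expect only about a quarter of those to give every channel. That means roughly 200 curves, which may look excellent even though most tagged proteoforms have none.

We suggest splitting the work between two MS2 scans of each precursor, with CID at 25% normalized energy for identification and HCD at 80% for the reporters. Your identification list would shrink to around 1,400, of which some 560 would be tagged. The complete fraction should roughly double, but only to about 60%, so plan on around 340 curves. These energies and yields are starting estimates. Please send enough for one pilot injection with the paired scans, so that we can count complete reporter sets and revise the figure before the main run.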